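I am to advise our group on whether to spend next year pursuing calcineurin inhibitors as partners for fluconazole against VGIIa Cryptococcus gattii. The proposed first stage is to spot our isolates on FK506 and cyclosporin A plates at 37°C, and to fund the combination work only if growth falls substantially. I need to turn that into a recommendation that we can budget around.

This funding rule could reject a useful target, since VGIIa strains usually tolerate both drugs on those plates. At least one still needs calcineurin for normal growth at 37°C and for virulence in mice. Deletion impairs it on agar more than FK506 does, although the contrast with cyclosporin A is less sharp.

So the first expense should be two independent catalytic-subunit deletions in our lead isolate, plus two in a sensitive control. I want mutants and parents spotted in fivefold dilutions on YPD, with and without the inhibitors, and read after 48 hours at 24°C and 37°C.

Plates alone could still undersell the target. That tolerant strain really does need calcineurin less on agar than sensitive strains do, but its mutants have no such edge in shaken liquid. I will therefore include triplicate shaken YPD cultures, from 0.2 OD600/mL, for 96 hours at both temperatures.

Benefit with fluconazole will need its own test. I will recommend funding that test if both mutants fall behind their parent at 37°C in either setting, however unimpressive the inhibitors look.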